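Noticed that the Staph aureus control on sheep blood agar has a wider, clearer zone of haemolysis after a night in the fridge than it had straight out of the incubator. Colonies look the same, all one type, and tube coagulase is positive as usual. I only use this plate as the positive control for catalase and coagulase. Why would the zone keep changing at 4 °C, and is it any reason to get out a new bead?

This is normal hot-cold haemolysis, and there's no reason to get out a new bead.

Many Staph aureus strains make beta-haemolysin, a sphingomyelinase. At 37 °C it diffuses out from the colony and breaks down sphingomyelin in the red cell membranes, leaving the cells damaged but mostly intact. When the plate is chilled, those weakened membranes give way, so a broad, faint zone that was easy to overlook becomes clear. The damage was done in the incubator, and the organism doesn't need to grow in the fridge for the zone to change. Sheep cells show it particularly well because they are rich in sphingomyelin. You may also see two rings, with the inner, already clear one due to alpha-haemolysin.

It has no bearing on catalase or coagulase, and uniform colonies with the usual positive tube test are just what you want from this control. Keep to your normal replacement schedule, and go back to a bead early only if you see mixed colonies or a weak or slow coagulase reaction. For catalase, use an overnight subculture and pick from the top of a colony, since carried-over blood agar can bubble by itself and make a weak control look better than it is.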